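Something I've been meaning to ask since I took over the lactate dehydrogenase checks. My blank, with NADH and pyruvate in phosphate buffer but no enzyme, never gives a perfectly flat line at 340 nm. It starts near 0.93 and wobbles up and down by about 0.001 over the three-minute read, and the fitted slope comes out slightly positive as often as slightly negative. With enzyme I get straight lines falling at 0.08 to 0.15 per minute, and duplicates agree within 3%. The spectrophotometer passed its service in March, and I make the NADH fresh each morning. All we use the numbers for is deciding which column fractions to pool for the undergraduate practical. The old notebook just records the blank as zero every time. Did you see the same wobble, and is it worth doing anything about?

That wobble is normal, and there is nothing to fix. I haven't used your instrument, but 0.001 at an absorbance of 0.93 is ordinary photometric noise. Real NADH loss would give a consistently negative slope, whereas yours falls on either side of zero.

Even a true drift of 0.001 over three minutes would be only about 0.0003 per minute, or 0.4% of your slowest enzyme rate. That is well inside the 3% agreement between duplicates and could not change which fractions you pool. The zero in the old notebook is a fair rounding.

Carry on running one blank per session and record it as less than 0.001 per minute, with no subtraction. It would only deserve attention if it began falling steadily by a few thousandths per minute, in which case try a clean cuvette and fresh solutions, since enzyme carryover is the usual cause.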